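Dear student,

To learn whether stored algae still photosynthesise, people often take a quick fluorescence reading after darkness. It can look healthy even when the cells sustain no measurable electron transport in light. Passing an easy test leaves the harder requirement unexamined, which brings me to your proposal.

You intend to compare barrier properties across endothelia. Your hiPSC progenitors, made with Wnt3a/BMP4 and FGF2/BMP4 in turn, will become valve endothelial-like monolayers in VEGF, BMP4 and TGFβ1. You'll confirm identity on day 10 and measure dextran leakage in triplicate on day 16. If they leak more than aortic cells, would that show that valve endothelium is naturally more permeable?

Your identity stain is the quick reading, and holding together as endothelium for another six days is the harder requirement. You could attribute leakiness to valve endothelium when little endothelium remains.

This recipe can yield PECAM1-rich, ACTA2-poor cultures that turn mesenchymal without induction, probably because BMP4 and TGFβ1 push them that way. Starting stains therefore cannot qualify them for a transition assay, or for yours. Use E6 with 100 ng/mL VEGF alone from day 4 through day 16, and match the medium in the aortic wells, since VEGF affects permeability. Stability differs from lab to lab, so verify cobblestone shape, PECAM1 and nuclear NFATC1 on the day you measure leakage.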